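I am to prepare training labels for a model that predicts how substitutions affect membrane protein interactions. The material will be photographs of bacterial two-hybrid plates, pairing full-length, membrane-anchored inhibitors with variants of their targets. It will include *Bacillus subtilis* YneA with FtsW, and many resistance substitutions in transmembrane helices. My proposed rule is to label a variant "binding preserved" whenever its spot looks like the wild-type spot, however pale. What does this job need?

A quick pass would give FtsW V204F and P206L the wrong label. Their weak full-length colour looks like wild type, but both weaken association with YneA's transmembrane segment and remove visible septal recruitment of overexpressed YneA. I would be teaching the model that substitutions which damage this interaction are harmless to it.

First, I will separate observation from interpretation. Each record gets fields for construct boundaries, colour, localization and induction conditions, with the binding label stored separately.

Second, I will flag records that combine a membrane-anchored inhibitor, resistance in a transmembrane helix and unchanged colour judged by eye, giving priority to pale spots. I cannot assume that other pairs repeat YneA's behaviour, and some resistant targets really are activated, so a flag must not flip the label automatically.

Third, I will request imaging for flagged variants. That means native-locus substitutions, tagged inhibitor, an independent marker of the site of action, and equal induction in mutant and parent. A blot must show intact fusion at similar abundance. For division proteins, diffuse inhibitor in cells with intact rings means failed recruitment.

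Fourth, I will request a two-hybrid retest using just the inhibitor's localizing part. For YneA, the transmembrane segment reveals the defect. For other inhibitors, the same approach is worth trying if truncations or domain swaps yield a stable piece that localizes alone, toxic or not. Wild-type and resistant targets, full-length inhibitor and negative controls belong in the same run. Co-immunoprecipitation in the native organism or split GFP can confirm a reduction.

Finally, I will assign labels. Lost recruitment with lower segment binding becomes "weakened interaction", and persistent localization becomes "recruitment retained", each with its expression conditions attached. V204F and P206L go in as weakened, and flagged variants supported only by colour stay out of both the training and test sets.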